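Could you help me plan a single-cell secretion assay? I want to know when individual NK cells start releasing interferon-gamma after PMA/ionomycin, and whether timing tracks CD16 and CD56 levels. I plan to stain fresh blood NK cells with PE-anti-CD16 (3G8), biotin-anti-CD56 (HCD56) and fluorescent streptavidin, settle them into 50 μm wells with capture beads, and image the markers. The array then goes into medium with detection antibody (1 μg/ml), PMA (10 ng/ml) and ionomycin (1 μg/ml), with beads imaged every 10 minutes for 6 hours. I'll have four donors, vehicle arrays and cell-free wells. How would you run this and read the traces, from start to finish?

Your design should work, giving an onset time for each cell that you can relate to its starting CD16 and CD56 levels.

Stain cold, wash well, and load sparsely. Image the markers and baseline bead signal before stimulation, since PMA causes rapid CD16 shedding. Add the stimulus with a directly labelled, spectrally distinct detection antibody, call that time zero, and image at 37°C with CO2. Finish with a viability stain.

Analyse wells with one live cell and a consistent bead count. Subtract the time-matched signal from nearby cell-free wells, and define onset as the first of three consecutive frames more than three standard deviations above that background. Beads accumulate cytokine, so the slope roughly reflects secretion rate until saturation, and onset means first detectable release. Treat cells still negative at 6 hours as censored. Compare cumulative onset curves for CD56-dim CD16-high and CD56-bright CD16-low cells within each donor, then check that all four agree.

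Could 3G8 itself give CD16-high cells a head start? Strong CD16 signalling generally needs cross-linking, and your streptavidin binds the CD56 antibody, leaving 3G8 unclustered. PMA and ionomycin also drive activation downstream of the receptor, far more strongly than the stain should. Your stained vehicle arrays will reveal any secretion caused by labelling, so I would keep the panel as it is.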